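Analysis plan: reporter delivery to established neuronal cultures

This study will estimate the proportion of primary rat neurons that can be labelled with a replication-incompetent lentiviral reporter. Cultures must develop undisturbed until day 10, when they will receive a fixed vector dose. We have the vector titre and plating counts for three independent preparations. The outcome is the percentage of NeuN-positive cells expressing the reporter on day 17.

Vector-only wells would probably underestimate achievable labelling, because hyaluronan accumulating around maturing neurons seems to restrict access. Sister wells will therefore receive freshly dissolved bovine testicular hyaluronidase at a final 0, 10 or 30 U/mL together with the vector, and no medium will be changed for at least two days.

The primary contrast will be 30 versus 0 U/mL within each preparation. These doses are expected to raise neuronal transduction without measurably reducing survival. Because supporting data are sparse, we will verify viability with propidium iodide and Hoechst three and seven days after treatment.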